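Liquid from boiled bacterial spores absorbs ultraviolet light, which is taken as a measure of their dipicolinic acid. Yet mutants with almost none can read high against buffer, because something unidentified absorbs there too.

In gels of silk and tissue matrix, rising fluorescence tracks crosslinking. The reagents also dim the matrix's own glow, possibly by oxidation, so subtracting the starting value understates the reaction. In both assays, the specimen has optical properties that its reference lacks.

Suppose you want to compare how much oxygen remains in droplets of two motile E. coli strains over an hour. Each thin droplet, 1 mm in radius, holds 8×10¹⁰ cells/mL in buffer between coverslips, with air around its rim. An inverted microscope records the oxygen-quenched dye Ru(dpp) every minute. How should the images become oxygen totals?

Here too, the specimen departs from any convenient reference, and the difference will be credited to the target. Oxygen penetrates only about 300 µm. Further in, cells stop swimming and sink, forming a layer that scatters light on its way to and from the dye. Since dimmer means more oxygen, the totals come out high, perhaps unequally between strains.

This is lost light, so subtracting a blank won't restore it, and well-mixed standards lack the layer even at matched density.

1. Pair every dye image with a bright-field image.
2. Outline the dense core in each, confirming at high magnification that its cells are immotile.
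3. Mask it and label it inferred anoxic.
4. Normalise the motile shell's background-corrected intensity to the air-saturated signal, and apply your calibration.
5. Check that oxygen approaches zero at the core boundary, then integrate over the shell only.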